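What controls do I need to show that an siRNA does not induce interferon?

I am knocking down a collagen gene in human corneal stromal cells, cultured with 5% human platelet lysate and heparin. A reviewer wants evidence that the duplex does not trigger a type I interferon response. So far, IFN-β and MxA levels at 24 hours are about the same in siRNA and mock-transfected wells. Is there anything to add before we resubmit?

Best answer: Most people would add a scrambled duplex in the same medium, but that control shares any stimulation coming from the medium. In glioblastoma cells, platelet lysate can turn on IRF3, IFN-β and MxA unaided. If corneal cells behave likewise, a real siRNA response could be lost in the background, or primed cells could overreact. Cutting the lysate to 2.5% is no dependable cure, as signalling can continue there.

Transfer some cells to 10% fetal bovine serum (FBS), omitting heparin, and maintain the original culture alongside. After two or three passages, plate three independent, density-matched sets in lysate, FBS and FBS with heparin. At 24 hours, assay untransfected cells for phospho-STAT1, total STAT1, IFN-β and MxA. Express all transcripts as 2^(−ΔΔCt) relative to the FBS control. If FBS levels remain high, adapt longer or find cells never exposed to lysate.

When they are low and steady, retest the siRNA in FBS, with interferon and transfected poly(I:C) as positive controls. The glioblastoma evidence is slim, and equally quiet, equally responsive cultures would justify your original medium.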